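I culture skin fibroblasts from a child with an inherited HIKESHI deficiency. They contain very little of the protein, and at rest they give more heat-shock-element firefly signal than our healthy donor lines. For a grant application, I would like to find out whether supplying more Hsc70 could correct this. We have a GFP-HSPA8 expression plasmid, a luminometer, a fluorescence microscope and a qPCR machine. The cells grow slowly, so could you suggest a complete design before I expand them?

First, put a classical nuclear localization signal on the GFP-Hsc70. HSF1 is mostly nuclear, and these cells are short of the carrier that takes Hsc70 there. The added signal lets importin-α/β do that job. Your existing construct will accumulate mainly in the cytoplasm, where it may keep firefly luciferase active for longer. You could therefore see more light and wrongly report that Hsc70 worsens the defect.

Then work through these steps.

1. Transfect a dose series of nuclear, unmodified and export-tagged Hsc70 in the same backbone, with equal total DNA and a GFP-only control. Image each to verify its location.
2. Express normal HIKESHI in another group, which shows what repairing transport achieves.
3. Read the reporter after a day without heat stress. For each construct and dose, run parallel wells making the identical luciferase constitutively, and calculate reporter light divided by constitutive light. Renilla is a poor substitute because its chaperone needs may differ.
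4. Test the enzyme directly. Express cytoplasmic or nuclear firefly luciferase constitutively, with and without added chaperone. Give half the wells 25 μg/ml cycloheximide for two hours, and calculate retention as treated light divided by untreated light.
5. Run qPCR for HSPA1A, DNAJB1 and HSPH1, provided they are well expressed, since a barely detectable transcript has little room to fall. Knock down HSF1 to confirm that it drives them.

Claim repression only when luminescence and endogenous transcripts both decline. Brighter wells with better retention and steady transcripts indicate a longer-lived enzyme. If the transcripts climb as well, consider real HSF1 activation.

The expectation of a rise rests on limited evidence from one knockout cell type, and stabilization has not been established as its cause. Your patient's cells may retain some import, so let the unmodified series show the size and direction of the effect.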